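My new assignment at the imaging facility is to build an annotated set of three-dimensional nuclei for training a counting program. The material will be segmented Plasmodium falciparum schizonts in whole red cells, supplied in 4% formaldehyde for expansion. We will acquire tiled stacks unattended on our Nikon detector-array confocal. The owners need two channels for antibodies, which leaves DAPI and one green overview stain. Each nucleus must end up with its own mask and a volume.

These images arise when dyes label material held in a swollen gel. DAPI reports DNA, so closely packed nuclei can run together. An NHS ester reacts with amines, yet the picture it produces depends on its diluent. With plain PBS, DyLight 488 NHS ester gives a protein-density map dominated by features such as rhoptries. With 3% BSA present, it draws the red cell, parasite and nuclear membranes. If I omitted BSA to spare the dye, I would give up the edges my masks need.

My procedure will be as follows.

1. I anchor, embed, denature and expand the fixed cells, and measure the linear expansion factor.
2. I move the gels back into PBS, block with 3% BSA for 30 minutes, add primary antibodies and wash.
3. I prepare the ester at 10 µg/mL in 3% BSA/PBS, adding secondaries and DAPI. This is the step to underline, because blocking alone won't produce outlines.
4. I leave the gels shaking gently in that solution for 2.5 hours, covered, at room temperature.
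5. I wash in PBS with Tween-20 three times, for 10 minutes each, and expand again in water.
6. I set the z-step to 0.2–0.3 µm and enter the diluent in every file's metadata.
7. I take the ester channel away from DAPI, deepening the dips between adjacent nuclei, and make surfaces with an automatic threshold.
8. I correct joined or fragmented masks, then divide their volumes by the expansion factor cubed, which is 64 for fourfold expansion. I label them as DNA-based volumes.

There is little evidence behind this, and the cause is unknown. Before any unattended run, I'll stain parts of one gel with and without BSA and look through single planes for host outlines, parasite edges and nuclear rings. I'll also confirm that subtraction preserves nuclear centres. Whole-cell masks stay out of the training set until separately validated.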